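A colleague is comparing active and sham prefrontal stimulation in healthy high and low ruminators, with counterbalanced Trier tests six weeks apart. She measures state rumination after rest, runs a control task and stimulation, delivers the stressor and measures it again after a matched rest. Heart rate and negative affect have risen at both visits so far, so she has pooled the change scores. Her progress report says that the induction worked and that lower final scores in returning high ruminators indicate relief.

Neither conclusion follows yet. Arousal and distress can recur while reliable rumination increases over early rest dwindle to a few percent. Around a third of returning high ruminators may finish reliably lower, but that decline could occur during the control task or stimulation.

She should add a rating immediately before the stressor in all remaining sessions, then check both baselines by visit and trait group. An early fall is unconfirmed for second visits alone, so she needs to measure it.

For each baseline, she should divide post minus pre by SD × √(2 × (1 − r)), where SD is the baseline standard deviation and r is reliability, fixing the denominator across visits. Values above 1.96, below −1.96 and in between need separate counts.

If second-visit increases stay near the chance rate of 2.5% and the mean does not rise against either baseline, that visit says little about preventing rumination. She should also model treatment order, specify a first-visit comparison between groups before unblinding, and recalculate its power.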